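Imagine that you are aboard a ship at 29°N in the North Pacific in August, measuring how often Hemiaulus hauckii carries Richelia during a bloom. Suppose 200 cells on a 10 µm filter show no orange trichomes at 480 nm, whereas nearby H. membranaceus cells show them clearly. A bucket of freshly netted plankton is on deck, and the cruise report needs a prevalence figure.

Is the prevalence zero?

You cannot tell yet. Informal observations of such blooms show that the symbiont can fluoresce red and stay invisible on filters while occupying nearly every host.

Doesn't H. membranaceus show that the count works?

It does so only for that host's orange symbionts.

What should you do before reporting?

Gently crush live cells from several chains on glass, since intact cells usually conceal the red form. Disperse their contents and seek trichomes with heterocysts, whatever their colour, by transmitted light and red-passing epifluorescence. Report the occupied fraction of crushed cells and the number scored.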